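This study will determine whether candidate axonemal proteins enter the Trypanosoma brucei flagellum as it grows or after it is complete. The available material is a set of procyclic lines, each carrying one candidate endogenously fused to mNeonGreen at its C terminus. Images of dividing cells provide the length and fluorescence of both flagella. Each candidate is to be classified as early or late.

Equal brightness will initially be attributed to the fusion alone. A C-terminal tag can make a late protein appear early despite normal axonemal localisation, perhaps through altered interactions or loss of the native 3′ untranslated region.

Each candidate will therefore also receive N-terminal mNeonGreen in a separate line, with that region preserved. For each construct, we will plot the new-to-old ratio of background-subtracted intensity per unit length against new flagellum length. An early classification requires ratios near one with both tags. Old-flagellum enrichment confined to the N-terminal line will count as provisionally late, pending tag-free confirmation.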